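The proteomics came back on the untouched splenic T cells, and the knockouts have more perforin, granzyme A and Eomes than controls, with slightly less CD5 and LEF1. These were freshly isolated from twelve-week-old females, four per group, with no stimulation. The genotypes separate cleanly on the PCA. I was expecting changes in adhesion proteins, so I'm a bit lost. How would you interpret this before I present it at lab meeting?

My first suspicion is that the knockout preps contain a different mix of cells, particularly more NK cells. These are rich in perforin, granzyme A and Eomes, so a few percent could raise all three while slightly diluting CD5 and LEF1. I'd present three possibilities:

1. NK cells escaped negative selection. Kits that remove them through CD49b, CD11b and B220 miss immature NK cells lacking all three. This is especially likely if these are Cd47 knockouts, whose spleens tend to contain more of those cells. Look for NCR1, NK1.1 and TYROBP in your data, alongside lower CD3.

2. The knockouts have more memory-like CD8 cells, including Eomes-rich virtual memory cells. Higher CD8, CD44 and CD122 would support this, although NK cells share the last two, and it would be a real phenotype.

3. Expression has changed within a T-cell subset, which you can only claim after comparing matched populations.

The quickest test is to stain spleens of both genotypes before and after enrichment for CD3, NK1.1 or NKp46, CD4, CD8, CD44, CD62L, CD122 and intracellular Eomes. Don't rely on CD49b (DX5), which would miss the escaping cells. If composition differs, sort matched subsets before repeating the proteomics.

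The clean PCA fits all three explanations, so inspect its loadings and confirm that genotypes weren't processed in separate batches. Adhesion could still differ, since integrins are regulated largely through conformation and clustering.

For lab meeting, call it a cytotoxic lymphocyte signature whose cellular source is unresolved, and show the lineage markers mouse by mouse.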